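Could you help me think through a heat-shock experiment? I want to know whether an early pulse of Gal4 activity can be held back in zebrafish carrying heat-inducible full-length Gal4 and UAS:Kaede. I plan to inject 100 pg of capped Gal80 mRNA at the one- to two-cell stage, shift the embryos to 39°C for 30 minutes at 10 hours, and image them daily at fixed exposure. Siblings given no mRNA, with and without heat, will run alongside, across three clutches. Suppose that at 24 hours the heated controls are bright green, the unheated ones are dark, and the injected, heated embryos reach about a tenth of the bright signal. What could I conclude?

Let's start with what Gal80 needs in yeast, which is Gal4's C-terminal activation region to bind. Full-length Gal4 has it, unlike the usual VP16 fusions. Gal80 must also be present during the pulse, and protein made from injected mRNA should still be around at 10 hours. Ordinary Gal80 isn't the temperature-sensitive variant, and the low signal itself argues against the brief heating having disabled it.

Could a foreign repressor, or the injection, simply make the embryos sick? Gal80 acts by binding Gal4 specifically, and 100 pg is a modest dose. To lose 90% of the signal through toxicity, we would need damage or delay that should be obvious at 24 hours. With normally formed, stage-matched embryos, we can set that aside.

We should also separate blocking from postponing. Gal80 fades, so any Gal4 that outlasts it could drive some later expression, whereas a pulse that has already decayed won't return. Since Kaede is stable, a later rise in our daily images would indicate continued or resumed production.

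We can conclude that Gal80 mRNA strongly holds back the early Gal4 pulse, reducing accumulated reporter by about 90% at 24 hours. The dark unheated siblings confirm that the signal depends on induction, and the later images will show whether any expression rebounds.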